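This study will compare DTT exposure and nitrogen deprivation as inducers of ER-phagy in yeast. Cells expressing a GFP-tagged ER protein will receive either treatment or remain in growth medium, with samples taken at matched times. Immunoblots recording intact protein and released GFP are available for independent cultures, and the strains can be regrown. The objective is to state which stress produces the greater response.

A ranking taken straight from the bands could label DTT the weaker inducer even if it moves more ER. DTT can impair the vacuolar digestion that liberates GFP, leaving delivered protein uncounted. Loading controls and autophagy-null strains cannot reveal this loss.

The primary outcomes will therefore be independent of proteolysis. Using a lumen marker to locate vacuoles, we will determine their share of each cell's background-corrected GFP fluorescence and deduct the untreated share. Because this measure lacks validation and responds to pH, electron microscopy will provide a check.

For fission yeast, we will also rank by autophagosomes containing membrane rings per cell, scoring over 50 fusion-defective *fsc1Δ* cells per condition. Their loss after *yep1* deletion will indicate specificity only where ordinary autophagosomes persist.

For budding yeast, vacuolar delivery alone will determine rank, since DTT-induced ER whorls bypass autophagosomes.

Cleavage will be a secondary outcome. Low cleavage alongside high capture or delivery will suggest impaired degradation. Without microscopy, lower cleavage under DTT will be declared inconclusive. Conclusions will cover only the doses and times tested.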